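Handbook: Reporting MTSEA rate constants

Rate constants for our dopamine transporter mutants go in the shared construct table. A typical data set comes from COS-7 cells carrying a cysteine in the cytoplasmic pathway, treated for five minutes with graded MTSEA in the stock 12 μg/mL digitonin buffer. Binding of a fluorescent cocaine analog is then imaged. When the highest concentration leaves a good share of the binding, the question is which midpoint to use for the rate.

1. Do not fit that curve yet. Inhibition equals the proportion modified multiplied by the effect on each transporter. Despite its reputation for crossing membranes, MTSEA can be limited by entry at millimolar levels, distorting both depth and midpoint.
2. Run 1 μM to 5 mM MTSEA at 0, 10, 15, 25 and 40 μg/mL digitonin, extending the range if inhibition keeps growing. This is the decisive step, because the stock buffer may not open these cells adequately.
3. Wash, image the membrane, and subtract nonspecific signal. Divide by reagent-free controls at matching digitonin so that detergent losses are not counted as modification.
4. Adopt the smallest dose that maximizes inhibition while controls retain clear membrane binding. Extra detergent only risks the signal. Residual binding suggests a true partial effect only if it resists increases in both chemicals.
5. Confirm that the parent construct reacts much more slowly there, since native cysteines can contribute.
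6. Enter k = ln(2)/(300 s × IC50), using the molar IC50 at the adopted dose. Record that dose, because other cell lines may differ.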